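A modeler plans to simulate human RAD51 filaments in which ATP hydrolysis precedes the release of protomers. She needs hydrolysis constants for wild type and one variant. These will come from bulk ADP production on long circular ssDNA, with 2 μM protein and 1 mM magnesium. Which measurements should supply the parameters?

Write the measured rate as

v = E × k(r) × [ATP]/(Km(r) + [ATP]),

where E is total protomer concentration and r is nucleotides per protomer. Saturating ATP leaves v/E = k(r), so fitted turnover belongs to the DNA ratio used.

The usual next step is to make r large and treat k as a limiting constant. That requires a plateau, whereas wild-type k in this system climbs and then descends. Moreover, the ratio of wild-type to variant turnover can be close to two at r = 3 yet close to one at large r. Parameters measured in excess DNA could thus give two different proteins the same simulated behavior.

Setting r = 3 gives a DNA concentration of rE = 6 μM nucleotides. Hold that fixed, vary ATP, fit Vmax and Km, and calculate k = Vmax/E.

Nothing in this calculation yields DNA affinity, and matching DNA optima would not justify equal binding parameters. She should enter the hydrolysis constants obtained at r = 3 and take affinities from a separate binding experiment.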